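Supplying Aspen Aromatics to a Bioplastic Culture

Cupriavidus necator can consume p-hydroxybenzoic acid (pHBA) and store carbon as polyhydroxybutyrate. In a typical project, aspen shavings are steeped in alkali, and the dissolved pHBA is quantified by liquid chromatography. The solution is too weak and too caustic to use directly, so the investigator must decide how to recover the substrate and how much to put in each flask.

Extract at about pH 5.5 with ethyl acetate, then back-extract repeatedly with plain water. After concentrating the water and neutralizing it, divide the cation molarity by the pHBA molarity. A clean preparation gives approximately one.

The customary pH 2 extraction, taken to an oil, can give about four, apparently because unwanted acids also demand base. Such feeds can inhibit enough to cancel any benefit from additional aromatics. Choose the flask loading so that total cations remain tolerable. Verify pHBA recovery, and establish the tolerance with a salt series, since limits differ among species.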